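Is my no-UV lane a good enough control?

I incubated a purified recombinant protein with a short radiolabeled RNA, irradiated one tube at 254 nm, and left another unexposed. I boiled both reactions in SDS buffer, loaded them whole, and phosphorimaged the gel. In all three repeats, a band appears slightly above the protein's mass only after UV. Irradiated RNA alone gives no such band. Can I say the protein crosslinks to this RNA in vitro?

Yes. A separate no-UV control misleads when you measure protein recovered from a Trizol interphase, because crosslinked complexes bring additional free protein with them. That is when you need pooled, isotope-labeled cells and an RNase shift.

You loaded entire reactions, so no extraction could favor one tube, and free protein is invisible to your phosphorimager anyway. Your control is sound. Quantify the band, subtract the matching region of the no-UV lane, and report UV-dependent crosslinking in vitro. If you also want to claim sequence preference, compare competition by unlabeled matching and unrelated RNAs.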